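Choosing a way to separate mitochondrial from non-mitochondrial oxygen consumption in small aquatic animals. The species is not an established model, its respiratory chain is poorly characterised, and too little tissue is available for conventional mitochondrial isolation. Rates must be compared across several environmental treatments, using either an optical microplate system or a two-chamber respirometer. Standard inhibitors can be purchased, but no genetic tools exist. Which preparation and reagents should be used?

Use gently permeabilised animals or tissue in the two-chamber respirometer, and define non-mitochondrial consumption as what remains after blocking both the cytochrome pathway and any alternative oxidase (AOX). Many aquatic invertebrates have AOX, so cyanide or antimycin alone can misclassify mitochondrial respiration.

Start with 2 to 5 mg wet mass per 2 mL chamber, pooling if necessary. Open the body wall and treat with 50 µg/mL saponin for 20 to 30 minutes on ice, then rinse. For tiny animals or tough cuticles, a gentle crude homogenate is easier. Use a respiration medium such as MiR05, adjusted to the animal's internal osmolality, and keep it well oxygenated.

Add 5 mM pyruvate, 2 mM malate, 2.5 mM ADP and 10 mM succinate. Follow with 10 µM cytochrome c, where a rise above about 15% suggests preparation damage. Then add 2.5 µM antimycin A, n-propyl gallate titrated from 25 to 200 µM, and 0.5 µM rotenone, waiting for a plateau each time. Subtract the final rate from the earlier ones to obtain mitochondrial consumption. In a pilot, check that doubling the doses or adding 1 µM myxothiazol lowers it no further, since sensitivity varies between species. Keep cyanide and SHAM as cross-checks, because cyanide also inhibits non-mitochondrial haem enzymes and millimolar SHAM can stimulate oxygen uptake.

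Aim for six to eight independent preparations per treatment, in random order at a common assay temperature, normalised to protein. Measure the residual in every sample at a similar oxygen level, and run tissue-free blanks with all reagents, since gallates can autoxidise. Wash chambers repeatedly with ethanol, as antimycin and rotenone carry over.

This approach measures capacity with abundant substrate. The microplate is better if you need routine rates in living animals or have too little tissue for a chamber signal. In that case, compare vehicle, antimycin and antimycin plus gallate in parallel glass wells, and treat the residual as an upper limit because penetration may be incomplete.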